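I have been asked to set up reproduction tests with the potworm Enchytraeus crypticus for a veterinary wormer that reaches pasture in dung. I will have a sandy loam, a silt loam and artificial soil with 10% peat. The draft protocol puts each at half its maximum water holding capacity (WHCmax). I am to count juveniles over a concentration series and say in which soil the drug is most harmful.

What catches my eye is one percentage applied to three different pore systems. Half of WHCmax will give different suctions, and water could be much harder to obtain in the silt loam. That holds whatever animal I add.

I should therefore match suction. For Eisenia fetida, pF 1.6 (−40 hPa) gives valid controls, without any demonstrated advantage in reproduction over 60%. It corresponds to around 55% of WHCmax in artificial soil and often 65–80% in natural soils. Its suitability for potworms is not established by that, so it is only my first candidate.

I will fit retention curves to triplicate samples packed like my vessels. My water target per gram of dry soil is the volumetric content at pF 1.6 times water density, divided by dry bulk density. Existing moisture and dosing solution both count.

First I will run untreated vessels of every soil at pF 1.6 and 60%, using one culture and one food. If pF 1.6 does worse, I will check aeration, compaction, pH and contamination. If its controls are valid and hold their own, I will use it for all three soils.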